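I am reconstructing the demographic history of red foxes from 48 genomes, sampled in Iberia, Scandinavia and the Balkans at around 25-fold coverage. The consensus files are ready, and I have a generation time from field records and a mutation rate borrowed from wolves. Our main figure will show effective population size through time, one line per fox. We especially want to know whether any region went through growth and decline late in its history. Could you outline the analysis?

A late boom and crash is exactly what PSMC can fabricate by inflating one interval. People often split the first interval for the whole dataset to prevent this, but that can repair some foxes and give others a spike they never had. Plausibly, merging forces one size on a changing history, while splitting leaves too few events per estimate.

First, analyze all 48 under `-p "4+25*2+4+6"`, `-p "2+2+25*2+4+6"` and `-p "1+1+1+1+25*2+4+6"`, with everything else constant. That makes 144 runs. The unsplit ones are your only view of what splitting itself introduced.

Second, inspect an overlay for every fox. A solitary recent spike that vanishes under any pattern is probably false.

Third, give each fox the pattern that minimizes those spikes. You can score an interval as its Ne divided by the Ne of its higher neighbor, treating this as a ranking aid with no tested cutoff. Default to unsplit when all three look clean. A mixture of patterns across foxes is fine, but selecting against broad rises or toward an attractive story is not.

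Fourth, make sure the patterns agree on older history and that foxes from one population have similar selected curves. Bootstrap each with its selected pattern. An isolated spike that no pattern removes stays unresolved. Only surviving features several intervals wide merit discussion as growth, structure or admixture.

Fifth, build the figure from the selected curves, state the rule, tabulate the patterns and supply the alternatives. Recheck any recent regional difference with a pattern common to the foxes being compared.

Adjusting the wolf mutation rate cannot flatten a spike, because it only rescales the axes. If the rate is twice too high, all your dates are halved.

Evidence on how often splitting backfires is thin, and smoothness does not prove accuracy. Run SMC++ on each population as a check, and avoid interpreting PSMC within roughly a thousand generations of today.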